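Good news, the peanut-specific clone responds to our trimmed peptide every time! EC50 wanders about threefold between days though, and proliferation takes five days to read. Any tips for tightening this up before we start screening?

That's a good starting point, and threefold between days is fairly ordinary for a clone. The biggest gain will probably come from freezing one large batch of rested cells, about 10 to 14 days after restimulation, because sensitivity shifts through the feeding cycle. Thaw a vial per experiment and rest it overnight under identical conditions, washing out any IL-2 before the assay.

Presenting cells are the next likely source of drift, so bank a single HLA-matched EBV B cell line and keep to one serum lot. After that, suspect peptide handling. Use single-use DMSO aliquots, make fresh dilutions in low-binding plastic, and hold DMSO constant at 0.1% or less. Cysteine or methionine makes oxidation worth checking. To locate the variation, run two independent dilution series on two T cell batches on the same day. Disagreement between series points to handling, and between batches to the clone. If all four agree, look at the presenting cells.

For speed, I'd switch to cytokine in the supernatant at 24 hours. Start with 20,000 T cells and 20,000 to 50,000 presenting cells in 200 µl in round-bottom wells, with ten threefold dilutions from 10 µM in triplicate. IL-13 or IL-5 often suits peanut clones, but check which yours makes best. Overnight CD137 staining is a good alternative if secretion is weak. Compare a few strong and weak peptides against proliferation once, expecting similar rankings even if the absolute EC50s change.

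Put a full reference peptide curve on every plate and report potency relative to it, which cancels much of the remaining drift. Fill the edge wells with medium, include no-peptide controls, and use three pilot runs to set acceptance limits. Confirm hits on a second day, especially differences under threefold. If the screen will run for months or the clone expands poorly, moving its TCR into a CD4-positive Jurkat NFAT reporter gives you a renewable six-hour assay.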